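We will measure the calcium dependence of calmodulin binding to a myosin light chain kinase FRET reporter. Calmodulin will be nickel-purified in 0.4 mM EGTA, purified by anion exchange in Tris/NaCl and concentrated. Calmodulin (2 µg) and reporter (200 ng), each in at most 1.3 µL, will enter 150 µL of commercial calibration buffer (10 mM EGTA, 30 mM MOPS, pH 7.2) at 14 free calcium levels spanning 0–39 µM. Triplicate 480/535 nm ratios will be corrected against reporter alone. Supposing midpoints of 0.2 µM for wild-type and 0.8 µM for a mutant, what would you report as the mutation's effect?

Let's start with what the calibration buffers were designed for, which is a trace of calcium indicator that barely changes the calcium load, pH or ionic strength. We're adding proteins in storage buffer, so we should check that they are equally unobtrusive. Two micrograms of calmodulin in roughly 150 µL is about 0.8 µM, or about 3 µM of calcium sites. Even if all the 0.4 mM EGTA survived anion exchange, we would add only about 3.5 µM.

Now we compare that with the buffer. Taking EGTA's dissociation constant as roughly 0.15 µM, we have about 4 mM uncomplexed EGTA at the wild-type midpoint and 1.6 mM at the mutant's, with millimolar calcium-EGTA at both. A few micromolar of extra chelator moves free calcium by well under one percent. The 39 µM point is weakly buffered and could fall by a few micromolar, but both curves should be on their plateaus there.

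We should also consider Tris, because EGTA's calcium affinity is steeply pH-dependent. If the stocks contain 20–50 mM, we add less than 1 mM to 30 mM MOPS. That shifts pH by a few hundredths at most, and free calcium by roughly ten percent, in the same direction for both proteins. To manufacture a fourfold difference, we would need their wells to differ by about 0.3 pH units, so carryover cannot explain it.

Finally, what does the midpoint measure? Calmodulin is in large excess over the reporter, so depletion is negligible, but calcium binding and target binding are coupled. Weakening either could move the curve.

We would report that the mutation lowers the apparent calcium sensitivity of calmodulin binding to the reporter fourfold, raising the half-maximal free calcium from 0.2 to 0.8 µM at about 0.8 µM calmodulin and pH 7.2. We would give the Hill slopes and plateau amplitudes alongside, without calling it a fourfold change in intrinsic calcium affinity.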